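Five leftover genes can spoil E. coli K-12 as a host for attaching foreign sugars to proteins. They belong to a broken surface sugar pathway, so people assume they're irrelevant. Yet they can leave most of the protein bare, possibly by diverting precursors. Any stock can bring along such baggage, and we tend to blame whatever we added.

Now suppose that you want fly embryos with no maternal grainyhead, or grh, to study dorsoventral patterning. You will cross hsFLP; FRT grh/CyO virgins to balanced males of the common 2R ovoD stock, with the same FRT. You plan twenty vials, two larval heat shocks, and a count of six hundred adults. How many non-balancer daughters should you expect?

Mendel says one-sixth, or a hundred. But that treats the ovoD chromosome as we treated K-12, as blank apart from the property we wanted. It has baggage too, of a kind you couldn't guess from bacteria. It is lethal over grh alleles, probably because the transgene is inserted in grh. Expect essentially none, and don't blame your heat shocks.

In the bacterium you delete the offending genes. Here the likely offender is the selection itself, so you replace it. Induce your clones in FRT42D grh/FRT42D ubi-GFP females, mate them to males without GFP, and hand-pick the few dark embryos before fixing. Those come from mutant germlines. And if the fathers carry a ftz-lacZ balancer, don't score every stripeless embryo as a zygotic null. Without maternal grh the marker may not show, and you could overcount up to twofold.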